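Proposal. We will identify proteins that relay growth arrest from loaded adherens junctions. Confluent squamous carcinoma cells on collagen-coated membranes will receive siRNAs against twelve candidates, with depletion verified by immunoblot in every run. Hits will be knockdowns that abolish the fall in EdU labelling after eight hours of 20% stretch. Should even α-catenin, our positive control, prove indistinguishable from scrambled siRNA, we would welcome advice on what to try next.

Review. Most readers would blame failed transfection, but your immunoblots will already cover that. My concern is that the screen looks for loss of a response to a stimulus that acts in more than one place. When a second action counters the first, the controls show no response, and removing a true mediator may have nothing apparent to abolish.

Besides loading junctions, your membranes tug on collagen attachments. That can switch on focal adhesion kinase (FAK), even in confluent cells with almost no visible focal adhesions, and its push towards proliferation probably cancels the junctional restraint. You could discard real mediators along with your positive control. This may not hold in your line, and findings vary between labs, so run a pilot before ordering more siRNAs.

The pilot should look for the junctional response with FAK blocked. Set up static and stretched pairs for vehicle, inhibitor, inhibitor with scrambled siRNA, and inhibitor with α-catenin siRNA. Add PF-573228 two hours before stretch and leave it in. Begin at 10 µM, then find the lowest dose that prevents any stretch-induced Tyr925 phosphorylation while cells remain attached and cycling. Over at least four experiments, look for a fall in labelling that appears with inhibitor and disappears with α-catenin depletion. If you find it, confirm with a second way of blocking FAK, then screen all twelve candidates under inhibition.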